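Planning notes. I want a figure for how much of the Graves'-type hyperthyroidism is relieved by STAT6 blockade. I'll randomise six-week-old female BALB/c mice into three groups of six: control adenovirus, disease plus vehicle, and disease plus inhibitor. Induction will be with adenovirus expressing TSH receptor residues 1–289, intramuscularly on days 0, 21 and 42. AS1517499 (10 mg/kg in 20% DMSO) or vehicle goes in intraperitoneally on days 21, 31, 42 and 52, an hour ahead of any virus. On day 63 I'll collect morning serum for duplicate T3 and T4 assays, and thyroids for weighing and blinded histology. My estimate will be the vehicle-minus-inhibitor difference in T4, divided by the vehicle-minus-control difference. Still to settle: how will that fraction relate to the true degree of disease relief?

Serum T4 reflects secretion, protein binding and clearance, so consider whether AS1517499 could lower it without relieving the disease. You have no inhibitor-only group to exclude that directly. However, the last of four spaced doses comes eleven days before sampling, and mouse T4 turns over within roughly a day. An acute effect on binding or clearance should be gone. A misleading result would require lasting thyroid injury or a persistent metabolic change, which there is no particular reason to expect. Injury should also show as degeneration on histology, whereas relief should give smaller glands with less hyperplastic follicles.

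The other concern is uneven induction. Not every immunised mouse becomes hyperthyroid, so with six per group, a few nonresponders could move the fraction by tens of percentage points. Randomisation makes that imprecision rather than systematic bias, provided the vehicle group is clearly above control and you keep all animals in the analysis.

Your fraction should be a reasonable, though noisy, estimate of the share of excess T4 removed at day 63, centred near zero if the inhibitor does nothing. Report it with an interval as relief of biochemical hyperthyroidism, supported by T3, gland weight and histology.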